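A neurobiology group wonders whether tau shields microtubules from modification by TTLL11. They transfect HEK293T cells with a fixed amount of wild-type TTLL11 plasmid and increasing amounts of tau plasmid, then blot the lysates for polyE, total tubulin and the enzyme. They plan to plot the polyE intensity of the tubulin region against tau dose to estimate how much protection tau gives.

**1. Why might the plot understate protection?**

PolyE also detects an unidentified TTLL11 substrate between α- and β-tubulin. Its modification persists when the enzyme binds microtubules poorly, so it could mask a fall in tubulin signal.

**2. What should they measure?**

They should resolve the subunits, locate each by antibody, and divide β polyE alone by total tubulin. After subtracting the empty-vector ratio, they can compare doses at similar enzyme expression.

**3. Will tau leave the middle band unchanged?**

That is uncertain, because the evidence comes from qualitative blots of mutants. They should track it separately.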